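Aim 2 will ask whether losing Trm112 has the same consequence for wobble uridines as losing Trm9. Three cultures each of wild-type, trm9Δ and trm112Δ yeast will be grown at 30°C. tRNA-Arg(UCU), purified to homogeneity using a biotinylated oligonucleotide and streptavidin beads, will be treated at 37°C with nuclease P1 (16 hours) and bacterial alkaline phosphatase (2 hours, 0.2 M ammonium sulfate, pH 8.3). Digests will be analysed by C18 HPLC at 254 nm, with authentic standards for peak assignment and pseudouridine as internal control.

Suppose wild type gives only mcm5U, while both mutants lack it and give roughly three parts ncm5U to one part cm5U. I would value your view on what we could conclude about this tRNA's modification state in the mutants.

Our detector sees anything absorbing at 254 nm, so could something else be sitting at the ncm5U position? Other tRNAs naturally carry ncm5U, but supplying the dominant wobble peak would take substantial contamination. Homogeneous tRNA and the peak's absence from wild type argue against that, and against an ordinary nucleoside coeluting.

Could we instead be making ncm5U from cm5U in the ammonium buffer? We would need about 75% conversion in two hours. At pH 8.3, cm5U is an unactivated carboxylate, which does not appreciably amidate in water at 37°C. The ester mcm5U is far more susceptible to ammonia, yet it survives in wild type without giving amide or acid. If the mutants contained only cm5U, we would see only cm5U.

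So we can conclude that both Trm9 and Trm112 are required to form mcm5U in this tRNA, and that losing either leaves the same cellular mixture, roughly three parts ncm5U to one part cm5U. Normalising to pseudouridine, with response factors from the standards, will tell us whether these account for all the missing mcm5U. Whether ncm5U is a normal intermediate or a side product formed when methylation is blocked remains open.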